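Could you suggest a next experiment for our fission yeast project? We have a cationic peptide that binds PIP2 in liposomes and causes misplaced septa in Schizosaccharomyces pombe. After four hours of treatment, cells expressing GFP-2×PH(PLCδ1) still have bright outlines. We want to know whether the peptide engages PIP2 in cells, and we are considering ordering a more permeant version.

Lower the cells' PIP2 partway and retest the peptide you already have. At normal lipid levels, this reporter can remain on the membrane despite an active binder, probably because it holds PIP2 more tightly. Bright outlines therefore do not establish poor entry.

Express mammalian PI3K p110α, which converts PIP2 to PIP3, from a regulated promoter such as nmt1. Try the myristoylated form for microscopy, and tune expression until labeling is intermediate without peptide. This adjustment matters most, since nearly bare membranes leave nothing to displace.

Image active and kinase-dead strains, each with and without peptide, scoring over 100 cells per group in at least three experiments. Subtract the treated percentage of outlined cells from the untreated percentage. Sequestration predicts a bigger difference with active enzyme.

Next, using reporter-free cells, check whether a harmless level of soluble p110α makes a tolerated peptide dose inhibit growth.

The approach rests on neomycin in budding yeast, so pilot it with neomycin in strains lacking kanMX. Measure total PIP2 as well, to distinguish masking from loss.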